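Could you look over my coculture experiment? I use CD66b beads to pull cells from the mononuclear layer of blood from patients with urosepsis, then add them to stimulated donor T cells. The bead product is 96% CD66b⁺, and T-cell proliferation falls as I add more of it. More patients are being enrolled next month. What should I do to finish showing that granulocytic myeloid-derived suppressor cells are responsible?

Writing this up now could credit granulocytes with suppression caused by monocytic cells. In sepsis, your beads can also collect CD66b-low CD14⁺CD15⁻ cells, which would be hidden within that 96%.

For each new patient, stain the product for CD14 alongside CD66b, keep monocytes inside your live-singlet gate, and count both populations. Then sort the CD66b-high CD14⁻ and CD66b-low CD14⁺ cells and test them separately at matched ratios to T cells. Evidence on how common the mixture is remains thin, but suppression by an unresolved product cannot tell you which subset acted.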